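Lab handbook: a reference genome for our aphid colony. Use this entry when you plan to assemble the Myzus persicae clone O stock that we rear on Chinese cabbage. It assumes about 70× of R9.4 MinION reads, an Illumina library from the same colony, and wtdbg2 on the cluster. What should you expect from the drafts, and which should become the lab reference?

Expect that ordinary and homopolymer-compressed seeds can yield different BUSCO genes and different contig breaks. The cause is uncertain, but a merge can surpass both runs.

1. Assemble with both `-x ont -p 0 -k 17 -L 15000` and `-x ont -p 19 -k 0 -L 15000`. Reduce `-L` if dropping reads under 15 kb leaves too little coverage. Try Flye too, because it can win unmerged.
2. Compare BUSCO identifiers and align the drafts. This matters most, because totals conceal sequence and joins held only by the weaker run.
3. If the drafts complement each other, run quickmerge with `-l 1837291 -ml 10000` and the more complete draft as query, to gain completeness and contiguity.
4. Give the merge and the best single draft three Racon rounds, three Pilon rounds and Purge Haplotigs, so that unequal polishing cannot decide the comparison.
5. Assess duplication with BUSCO and Illumina k-mers. Verify new joins with long reads, because misjoins also inflate N50.
6. Deposit the merge if it remains better, with low duplication and supported joins. Otherwise, deposit the best single draft.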